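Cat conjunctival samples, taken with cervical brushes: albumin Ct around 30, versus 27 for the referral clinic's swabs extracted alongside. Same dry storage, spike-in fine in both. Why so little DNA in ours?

My best bet is the brush itself. On healthy cat conjunctiva, a cervical brush can yield several times less DNA than a small flocked swab, even with the cat perfectly still. Three cycles is roughly eightfold less DNA, and the shared extraction and normal spike-in argue against inhibition or a kit problem. Stiff bristles help detach cells, but yield also depends on contact, retention and release. A cervical brush is large for a cat's eye, so it probably touches the conjunctiva with only a few bristles.

Ask which swab the clinic uses, and switch to a small flocked one, which is also gentler. Apply topical anaesthetic, evert the lower lid and roll it along the fornix four or five times, sampling before any fluorescein. Elute in 50 µL.

Cells may also be staying on the brush. Material dries onto the bristles, and a lysis volume that covers a swab may leave half a brush exposed. A spike-in added to the liquid would miss this. For brushes already collected, cut the head into a 2 mL tube, cover it with lysis buffer and proteinase K (usually 400 to 600 µL, scaling the binding reagents to match), and shake at 56 °C for an hour. Vortex well and spin the liquid out of the bristles before discarding the head.

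The cats may also differ. Inflamed referral eyes shed far more cells, so if yours are mostly healthy, some of the gap is expected.

The swab's advantage may vary with the model and extraction method, so sample five or six healthy cats with a brush in one eye and a flocked swab in the other, randomising sides, and compare Cts within each cat. Roll a spare brush onto a slide for staining. A sparse smear points to collection, a cellular smear with a late Ct points to release, and matching brush and swab Cts point to the cats or the clinic's technique. You can also re-extract a few used brushes, if you kept them. A Ct similar to or earlier than the first extract means much of the DNA was left behind.

Your existing extracts are probably usable, but treat pathogen negatives cautiously, since a light infection could be missed.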